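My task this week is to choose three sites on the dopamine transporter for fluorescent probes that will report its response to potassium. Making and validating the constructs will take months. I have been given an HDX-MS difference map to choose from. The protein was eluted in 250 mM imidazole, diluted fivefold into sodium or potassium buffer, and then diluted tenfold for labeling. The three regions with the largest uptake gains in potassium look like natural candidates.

Before ranking sites, I need to know whether those gains would exist in the fluorescence buffer. The mapped protein saw 50 mM imidazole during equilibration and 5 mM during labeling. Both arms had the same amount, but if only the potassium state responds to it, my best candidate could be an imidazole reporter. That can happen with the related serotonin transporter, though I cannot assume it happens here.

I will hold the cloning and dialyze protein into each salt, with detergent and lipids unchanged, then check ligand binding. Each preparation gets labeled with and without imidazole restored at those two concentrations and the same pH.

For each peptide and time, I will compute potassium-minus-sodium uptake twice. Subtracting the clean difference from the add-back difference gives the bias in the old map.

The ranking will use only clean differences that exceed replicate error, preferably at successive times. A region whose gain shrinks but persists stays eligible at its smaller value. One whose gain needs imidazole comes off my shortlist.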